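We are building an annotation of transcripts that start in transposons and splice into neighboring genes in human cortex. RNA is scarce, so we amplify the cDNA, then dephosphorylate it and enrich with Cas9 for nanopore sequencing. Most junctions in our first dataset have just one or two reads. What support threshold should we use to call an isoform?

Sparse reads like these can arise when cDNA's numerous 3′ hydroxyls, untouched by phosphatase, apparently capture adapters that then monopolize pores. No threshold recovers the missing depth. This explanation is provisional, so look for heavy adapter occupancy in your run report.

If you find it, resequence before annotating. Ahead of dephosphorylation, react 2 µg of cDNA with 0.1 mM ddGTP, 0.25 mM CoCl₂ and 20 U terminal transferase in 50 µL of transferase buffer. Allow two hours at 37 °C and 20 minutes at 75 °C, then bead-purify. Between cutting and tailing, digest Cas9 and heat-inactivate the protease.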